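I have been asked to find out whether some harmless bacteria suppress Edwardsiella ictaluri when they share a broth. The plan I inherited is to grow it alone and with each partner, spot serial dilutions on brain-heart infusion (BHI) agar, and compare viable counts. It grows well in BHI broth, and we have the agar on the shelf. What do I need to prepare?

A quick answer could label an inhibitory partner inactive. On ordinary BHI agar, E. ictaluri can form patches instead of colonies, probably because lone cells cannot cope with peroxide in the medium. A catalase-positive partner might rescue those cells, lifting the mixed-culture count relative to its control.

So I need bovine liver catalase at 100 U/mL in every counting plate, since it restores isolated colonies. I will add fresh, filter-sterilized enzyme to autoclaved agar cooled to 45–50 °C and keep the plates cold and dark. At least three cultures per condition will go on one batch. I will incubate at 30 °C, count separate colonies the next day, and look again at 48 hours.

If I need selective agar, it gets catalase too, and its benchmark is nonselective catalase agar. Plain BHI could itself be failing.

This fix rests on experience with one strain, so I will first spot a pure culture with and without the enzyme. Only equal, well-separated counts would justify leaving it out.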